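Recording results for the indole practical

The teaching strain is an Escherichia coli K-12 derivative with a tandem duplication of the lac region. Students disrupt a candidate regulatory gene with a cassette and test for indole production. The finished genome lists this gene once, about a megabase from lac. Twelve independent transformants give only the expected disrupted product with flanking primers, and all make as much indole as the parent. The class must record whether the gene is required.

A quick verdict of "not required" would be wrong if the target were duplicated and the cassette kept missing the copy that mattered. This target occurs once, far from the repeat, so the ordinary reading holds.

1. File the flanking PCR results, because they show that the only copy is disrupted.
2. Compare indole readings with the parent and a negative control, to confirm that the assay could reveal a loss.
3. Record the gene as dispensable for indole production under these conditions, since independent knockouts agree.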